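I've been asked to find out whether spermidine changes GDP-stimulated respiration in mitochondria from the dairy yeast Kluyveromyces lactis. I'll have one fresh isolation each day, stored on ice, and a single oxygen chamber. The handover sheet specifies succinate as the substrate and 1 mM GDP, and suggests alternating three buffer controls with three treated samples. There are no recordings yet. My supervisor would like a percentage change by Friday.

These numbers will come from aliquots drawn one after another, in which nucleoside diphosphate kinase turns GDP and ATP into GTP and ADP, and the ADP speeds respiration. In baker's yeast, the first aliquot can respond about 2.3-fold and later ones only about 1.25-fold, staying there for hours. If my yeast does likewise, one control increment will be about five times the rest, and spermidine could look like a strong inhibitor while doing nothing. Alternation won't save me from something that happens once.

That pattern is known from just one baker's yeast strain in one laboratory, and its cause is unproven. I need a schedule that tests for it here.

I'll use 2 mM magnesium and 10 mM phosphate, adding 2 mM ATP and then 5 mM succinate, with no phosphorylation inhibitors. Trace one gets GDP without treatment, and I'm deciding now that it stands alone in the report, whatever it shows. Every trace gets labeled with its time since isolation.

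Some 15–30 minutes later I'll start buffer controls, taking each response as the GDP rate minus its own baseline. I'll continue until two in succession agree within our usual repeatability. Simply resting the stock isn't enough, since I don't know whether time or run order matters.

Then I can interleave buffer and spermidine in balanced order, with enough repeats for the scatter I see. Using only those traces, the percentage change is 100 × (mean treated response ÷ mean control response − 1). One more buffer trace will tell me whether the plateau lasted.

A small response needn't mean a bad isolation. I'll check by adding 1 mM ADP after GDP, which brings baker's yeast on the plateau to about twice baseline, though this species may differ. Oligomycin should eliminate GDP stimulation, and I'll test it last so that carryover can't fake a drop. Each new isolation gets the whole routine again.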